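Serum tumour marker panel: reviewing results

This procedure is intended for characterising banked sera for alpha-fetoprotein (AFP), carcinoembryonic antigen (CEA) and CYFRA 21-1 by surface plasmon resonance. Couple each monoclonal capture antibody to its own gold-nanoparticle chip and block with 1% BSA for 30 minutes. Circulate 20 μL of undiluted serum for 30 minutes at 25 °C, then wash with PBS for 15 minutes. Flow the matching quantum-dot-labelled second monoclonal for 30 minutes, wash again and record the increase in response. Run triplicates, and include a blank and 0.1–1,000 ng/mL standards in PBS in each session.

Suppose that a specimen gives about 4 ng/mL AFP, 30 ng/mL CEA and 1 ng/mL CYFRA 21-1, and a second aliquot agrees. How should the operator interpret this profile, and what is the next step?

Let's put the numbers beside typical adult upper limits: roughly 10 ng/mL for AFP, 3–5 for CEA and 3.3 for CYFRA 21-1. Only CEA is above its limit, by about sixfold. We calibrated in PBS but measured undiluted serum, so could the serum itself have produced that pattern?

Serum proteins will stick to the chip despite the BSA. However, we wash and then measure the increase produced by a second specific antibody, so adsorbed protein mostly ends up in the baseline. To explain this CEA result, the remaining background would have to mimic about 25 ng/mL, while similarly prepared chips read only 4 and 1 in total. Their calibration slopes may differ, but general fouling is a poor explanation.

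Serum could also hinder binding and lower recovery. That would make the true CEA higher still, and we would have to lose roughly 60–70% of the AFP or CYFRA signal to hide even a borderline elevation. Some bias is likely, but that much is less plausible, especially with the serum washed away before detection.

Finally, heterophilic antibodies could bridge the two monoclonals, and would do so in both aliquots. Such interference is uncommon and often affects several assays, so the two low results make it less likely, although they cannot exclude an effect on one antibody pair.

We should therefore read this as a reproducible, isolated CEA elevation of about 30 ng/mL, with AFP and CYFRA 21-1 within their usual ranges. It exceeds what smoking normally explains and is compatible with colorectal or another adenocarcinoma, but establishes neither cancer nor its site. Provided the session's blank and standards passed, we record the profile, confirm CEA on a validated clinical immunoassay, and refer it for comparison with the donor's records under the bank's procedures.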